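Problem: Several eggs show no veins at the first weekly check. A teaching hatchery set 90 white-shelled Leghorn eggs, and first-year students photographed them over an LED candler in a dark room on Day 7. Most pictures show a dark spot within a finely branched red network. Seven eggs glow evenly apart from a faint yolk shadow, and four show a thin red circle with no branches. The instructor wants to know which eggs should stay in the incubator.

A candling photograph records light that has passed through the egg's contents and shell. Blood absorbs some of that light, so a living embryo's circulation appears as branching red lines. After an early death, the network breaks down and blood often collects in a ring.

Missing vessels can mislead when pigment or spots hide fine detail. Novices then risk calling living embryos dead, and the sharpness of the air-cell boundary is a better guide. These shells are white, however, and fine branches show in the same set of pictures. A normal Day 7 network would be visible, so use the ordinary poultry rule.

1. Confirm that each egg has had seven days of incubation, since an egg added late may show little development.
2. Retake any picture that is out of focus or washed out, with the egg seated snugly against the lamp.
3. Score an egg as alive when distinct vessels branch outward from a dark embryo. Return it promptly to the incubator.
4. Score a red ring without a branching network as an early death. The four eggs with circles fit this description.
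5. Score an evenly glowing egg with no embryo or vessels as clear. The seven glowing eggs belong here. Candling cannot reliably distinguish infertility from very early death.
6. Have the instructor candle those eleven directly, turning each gently in case an embryo lies on the far side. Leave any doubtful egg for another look in two or three days.
7. Remove the confirmed clears and deaths. If fertility records matter, open the clears and inspect the germinal disc for signs of development.
8. Record the counts and candle the remaining eggs again around Day 14.

The students can keep scoring by vessels and blood rings, and the eggs with healthy networks should stay.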